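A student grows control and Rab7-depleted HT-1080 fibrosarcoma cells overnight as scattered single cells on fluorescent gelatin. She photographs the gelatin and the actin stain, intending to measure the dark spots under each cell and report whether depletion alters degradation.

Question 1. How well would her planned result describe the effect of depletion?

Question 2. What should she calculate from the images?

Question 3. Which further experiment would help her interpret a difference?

Answer 1. She could badly underestimate the effect. Vesicle-borne protease can digest gelatin far from cells, and that activity may change much more than digestion underneath them.

Answer 2. She should split spots using an actin mask, then calculate inside spots per degrading cell and outside spots per unit of cell-free area, at matched density and time.

Answer 3. She should track live cells on identical gelatin, because distant spots might be footprints. If the spottier population is no faster, extra travel is unlikely, although proving secretion requires direct evidence.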